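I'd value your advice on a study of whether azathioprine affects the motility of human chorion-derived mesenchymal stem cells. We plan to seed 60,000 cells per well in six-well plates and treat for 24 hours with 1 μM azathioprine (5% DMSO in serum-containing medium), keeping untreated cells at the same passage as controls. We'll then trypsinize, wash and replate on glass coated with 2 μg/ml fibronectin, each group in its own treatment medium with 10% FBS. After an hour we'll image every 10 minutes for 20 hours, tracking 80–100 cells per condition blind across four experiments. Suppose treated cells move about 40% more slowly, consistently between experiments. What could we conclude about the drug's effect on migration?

Blind tracking and agreement across four experiments would make the slowing convincing, so the question is what caused it. Your treated cells receive both azathioprine and DMSO, while the controls receive neither. Could the solvent alone slow cells by 40%? At 0.1% that would be unlikely, but 5% is about 0.7 M, and your cells would be in it for roughly 45 hours, including attachment and imaging. At that concentration DMSO disturbs membranes, actin organisation and adhesion, and commonly reduces growth and viability. It could readily produce the entire effect, and would do so in every repeat.

There is no need for so much solvent. A 10 mM stock diluted to 1 μM leaves only 0.01% DMSO. Give the controls that same amount throughout, and check viability and spreading in both groups. Simply adding a 5% vehicle control would leave you testing the drug in badly stressed cells.

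As designed, you could conclude that azathioprine in 5% DMSO slows these cells, but not that azathioprine itself has any effect on migration.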